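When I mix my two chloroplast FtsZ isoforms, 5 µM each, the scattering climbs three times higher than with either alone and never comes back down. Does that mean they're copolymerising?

They may be, but scattering alone cannot show it. If you compared the mixture with 5 µM of each alone, you also doubled the total protein, which could triple the signal if you are near the critical concentration. Run each isoform at 10 µM first.

If the mixture still stands out, my best bet is coassembly into bundles, which scatter far more than single filaments and often turn over slowly. Aggregation would look similar, so mix them without nucleotide and with GDP. A rise there suggests aggregation, in which case prespin both stocks, match their buffers and vary salt and pH. If yours are Physcomitrella FtsZ1-2 and FtsZ2-1, neutral pH or extra salt can precipitate them, so test an aliquot in sodium-free 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol.

The signal may also stay high simply because GTP remains, as chloroplast FtsZs hydrolyse it slowly. Repeat with 50 to 100 µM GTP and follow it for longer, or add excess GDP at the plateau. A fall supports reversible assembly, although stable bundles may persist. Take a negative-stain sample from the same cuvette to distinguish bundles from clumps.

To test copolymerisation itself, hold one isoform below its critical concentration and see whether it pellets in a GTP-dependent way as you add the other, using specific antibodies if they comigrate. Two-colour fluorescence imaging adds support, though neither method separates mixed protofilaments from separate ones bundled together. For that, test whether an interface mutant that caps one isoform also blocks the other.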